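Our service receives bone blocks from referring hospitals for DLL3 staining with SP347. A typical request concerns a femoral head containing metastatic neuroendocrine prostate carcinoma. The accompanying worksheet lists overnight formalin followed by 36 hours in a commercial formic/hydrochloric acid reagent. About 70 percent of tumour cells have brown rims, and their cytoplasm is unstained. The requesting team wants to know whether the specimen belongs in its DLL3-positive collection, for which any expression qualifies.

A stained bone section reflects both the tumour's expression and the chemistry used to remove the mineral. Strong acid lasting 24–48 hours can fade genuine SP347 staining and create membranous staining on negative cells, despite earlier fixation. Staining that is present afterwards is therefore not necessarily real.

1. Obtain the reagent composition and exposure time before reading the slide. The word "decalcified" does not distinguish formic/hydrochloric acid, at about pH 0.1, from the much gentler formic acid/sodium formate, at pH 2.2.

2. Use freshly cut sections, and describe cytoplasm and membrane separately. True expression is usually granular and cytoplasmic, although membrane staining may accompany it.

3. **Sign out membranous-only staining after prolonged strong acid as "indeterminate, possible decalcification artefact".** This femoral head stays out of the positive collection, because even widespread rims can be false. It must not be entered as negative either, since real signal may have been destroyed.

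4. Request undecalcified or validated, gently decalcified tumour, preferably from the same lesion. A repeat stain would carry the same damage, and our routine controls have not shared the specimen's treatment.

5. Qualify each process with replicates of known negative, low-expressing and higher-expressing material at actual exposure times. Include matched material given only 24 hours in neutral buffered formalin. The negative exposes false staining, and the low expresser exposes loss.

6. Have two readers each add the percentage of weak cells, twice the percentage of moderate cells and three times the percentage of strong cells. They must also note localisation, which this 0–300 H-score ignores.

7. Approve the process only when negatives remain negative, low expression is still detectable, the pattern is unchanged, and score differences resemble those between replicates and readers.

These precautions rest on sparse cell-line data, which cannot tell us how often tissue is affected. Use steps 5–7 to check other antibodies, EDTA and the usual one-to-two-hour acid treatments.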